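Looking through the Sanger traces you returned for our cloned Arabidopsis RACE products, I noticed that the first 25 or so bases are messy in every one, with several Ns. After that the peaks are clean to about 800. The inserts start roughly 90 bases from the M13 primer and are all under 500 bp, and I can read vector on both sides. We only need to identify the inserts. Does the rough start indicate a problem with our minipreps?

No, your minipreps are fine. A messy first 20 to 40 bases is normal in Sanger sequencing, because the shortest fragments are recovered and separated poorly, leaving the base caller unable to assign them confidently. Poor template usually gives weak signal, noise throughout or a read that dies early, so clean peaks to 800 indicate good DNA. Your rough patch falls entirely within vector, and with vector readable on both sides, you have every insert in full. Nothing needs repeating, and you don't need reverse reads for identification.

Trim off the vector and the RACE adapter, along with any poly(A) or added homopolymer tail, and save the inserts in one FASTA file. Run BLASTN against Arabidopsis transcripts at TAIR, or at NCBI with the organism restricted to Arabidopsis thaliana. Expect nearly identical matches, with perhaps an occasional difference from PCR or from using an accession other than Col-0. A match on the minus strand is fine, as inserts enter either way round in TA or blunt cloning. If a clone has no transcript match, search the genome, since RACE can pick up unannotated ends and retained introns.

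As you go through the hits, check that the match continues beyond your gene-specific primer, because a misprimed product carries that primer too. Keep the untrimmed traces as well, since the boundary with the adapter or tail is what you'll need if you later want to map the transcript ends.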